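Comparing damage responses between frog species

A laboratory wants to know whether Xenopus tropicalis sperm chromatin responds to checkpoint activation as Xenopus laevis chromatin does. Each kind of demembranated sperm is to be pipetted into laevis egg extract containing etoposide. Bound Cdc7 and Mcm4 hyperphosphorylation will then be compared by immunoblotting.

Reverse the order of addition. Let each kind of sperm form nuclei for roughly 30 minutes, checking by microscopy, before supplying etoposide. During decondensation the drug traps topoisomerase II, stunts nuclei and reduces bound Cdc7 without involving the checkpoint, so an apparent species difference could reflect assembly. Even caffeine-reversible loss of Mcm4 phosphorylation probably requires this shortage, since Cdc7 otherwise overwhelms checkpoint-driven dephosphorylation.

Findings vary among laboratories and may not transfer between species. Test immediate against delayed addition for each sperm type, with and without caffeine, and confirm that delayed treatment still triggers the checkpoint.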